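How much of a drug's effect belongs to its stated target? BAPTA-AM binds calcium, and is used to ask whether clearing damaged mitochondria specifically requires it. At a customary dose it also stalls autophagy, the cell's general disposal route, so the requirement looks too large. The measurement adds together everything that the drug disturbs.

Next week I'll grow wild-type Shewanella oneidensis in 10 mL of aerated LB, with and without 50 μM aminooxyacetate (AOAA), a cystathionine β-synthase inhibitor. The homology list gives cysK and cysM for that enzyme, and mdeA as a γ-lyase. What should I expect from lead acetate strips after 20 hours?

My counterpart to autophagy is cysteine synthesis. CysK and CysM carry it out, using the cofactor that AOAA attacks. But autophagy promotes clearance, whereas these enzymes remove the sulfide I'm measuring. With MdeA still supplying it, my expected drop should turn into a rise, which I might have blamed on swapped tubes.

I expect darker strips. In this species, AOAA increases H₂S even at this low dose in rich medium, most likely by blocking consumption by CysK. I'll keep controls below saturation, and measure the size of the rise by methylene blue, normalized to density. I'll also include a cysK deletion, which raises H₂S by itself, and its complemented strain. If CysK is the drug's target, AOAA should make little further difference to the mutant.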